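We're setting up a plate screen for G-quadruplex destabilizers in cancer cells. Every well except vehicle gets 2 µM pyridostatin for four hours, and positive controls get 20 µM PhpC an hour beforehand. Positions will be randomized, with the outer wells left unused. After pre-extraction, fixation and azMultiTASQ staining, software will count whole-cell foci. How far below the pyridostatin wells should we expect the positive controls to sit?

Edge effects are the standard fear in plate assays, but your randomized inner wells deal with those. More important is that your reference inhibitor spends hours in living cells, and its solo effect is never measured. An agent can damp a response while independently pushing up the quantity used to follow it, and a single total cannot separate the two. Here PhpC is that agent and whole-cell foci are the total. Your assay window could look tiny or inverted, leading you to abandon the screen even though suppression is occurring.

So the controls may not sit lower at all. In pre-extracted, fixed cells stained with azMultiTASQ, PhpC by itself can raise counts roughly 1.5-fold inside the nucleus and 4.5-fold outside it. Treat those sizes as provisional, since the data are noisy and the cause is unidentified. Falls seen with other probes are no guide to this one.

Run a pilot plate with vehicle (V), pyridostatin (L), PhpC only (P) and both (PL), splitting nuclear from cytoplasmic counts. Expect L/V to be around four, and PL/P nearer one or two if suppression occurs. Define your positive control by (PL/P)/(L/V) falling below one, and accept it only if PL − P is also less than L − V and the software still resolves neighbouring spots.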